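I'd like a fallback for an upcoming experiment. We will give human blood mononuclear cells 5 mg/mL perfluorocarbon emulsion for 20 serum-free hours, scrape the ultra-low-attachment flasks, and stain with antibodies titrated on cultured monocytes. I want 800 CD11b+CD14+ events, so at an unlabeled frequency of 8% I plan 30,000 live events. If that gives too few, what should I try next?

Antibody concentration is the usual suspect, but your titration covers that. Think instead about what never reaches the instrument, because keeping only the convenient fraction undercounts anything that settles elsewhere. When a partly digested membrane complex is centrifuged, a heavily labeled piece can stay atop the gradient, possibly detached by detergent, and be missed.

Your monocytes may similarly stay in the flask, or may internalize CD14. Neither is confirmed, but either could look like cell death.

This labeling can lower their measured share 8- to 17-fold despite scraping and normal viability. As a rough, thinly supported guide, expect 5–12% of baseline and stain enough for 200,000 live events. Track recovery separately too: compare absolute yields with unlabeled cultures, stain a cold EDTA rinse of the flask, and add CD64 with HLA-DR to look for CD14-dim monocytes.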